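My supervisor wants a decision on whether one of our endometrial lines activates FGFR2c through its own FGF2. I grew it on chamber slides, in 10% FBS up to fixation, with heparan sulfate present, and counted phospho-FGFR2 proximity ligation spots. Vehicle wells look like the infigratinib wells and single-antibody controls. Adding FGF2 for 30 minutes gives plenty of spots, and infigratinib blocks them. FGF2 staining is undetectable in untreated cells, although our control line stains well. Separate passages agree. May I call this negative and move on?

Yes, you may. A good response to added ligand can be falsely reassuring when cells have been starved overnight, because starvation may remove their own FGF2 while sparing the receptor. Your cells stayed in 10% FBS until you fixed them, so that cannot account for your result.

Finish the analysis in the normal way. Divide each well's spot count by its number of nuclei, plot the passages as separate replicates, and show vehicle beside the inhibitor, added-ligand and single-antibody groups. Include the FGF2 images with your positive staining control. You can then write that the line responds to supplied FGF2 but has no detectable FGF2–FGFR2c autocrine activity in its growth medium. Neutralization and knockdown would add little, as there is no basal signal to trace.

State the serum concentration in your report. The evidence that starvation hides these loops is thin, and results vary among labs and cell types, so check ligand and phosphorylation at both serum levels if you later adopt a starvation step. Your present conclusion can go to your supervisor.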